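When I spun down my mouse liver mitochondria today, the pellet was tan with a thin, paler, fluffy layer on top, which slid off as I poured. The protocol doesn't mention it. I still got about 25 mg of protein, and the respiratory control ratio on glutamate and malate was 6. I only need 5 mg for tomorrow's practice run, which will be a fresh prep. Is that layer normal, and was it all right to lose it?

Yes, that layer is normal, and you were right to let it go. It is mostly broken mitochondria and microsomes, and many protocols tell you to pour or rinse it off deliberately. The firm tan pellet underneath is the part you want. A respiratory control ratio of 6 on glutamate and malate shows well-coupled mitochondria, and 25 mg is a reasonable yield from a mouse liver and five times what you need.

For tomorrow's prep, I'd keep the same protocol and handle the pellet like this:

1. Pour off the supernatant in one smooth movement, letting the fluffy layer go with it. If some clings, swirl about 1 mL of ice-cold isolation buffer gently over the pellet and tip that off too.
2. Wipe any fat from the tube wall with a tissue, since free fatty acids uncouple mitochondria.
3. Resuspend gently with a cut pipette tip, leaving behind any dark red spot at the bottom, which is blood cells. With so much to spare, you can afford to favour purity over recovery.
4. Keep the final suspension concentrated, at roughly 30 to 50 mg/mL, because dilute mitochondria deteriorate faster. For a yield like today's, that means a total volume of about 0.5 to 0.8 mL.
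5. Hold it on ice and aim to finish your measurements within about four hours.

Add a line about the layer to your protocol so that you remove it the same way each time. Carrying it over adds protein that contributes little respiration, which makes your rates per milligram look lower.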